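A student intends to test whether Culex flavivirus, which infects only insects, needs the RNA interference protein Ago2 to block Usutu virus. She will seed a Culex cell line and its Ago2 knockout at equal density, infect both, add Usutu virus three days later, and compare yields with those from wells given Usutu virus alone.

**What could equal seeding miss?**

It misses damage from the first virus. Binjari virus more than halves viability in RNAi-deficient Aedes cells, probably exaggerating the block. Her Culex system needs its own check.

**How should she check?**

She should compare each line, given only Culex flavivirus, with its uninfected control, using triplicate MTT viability assays and microscopy at challenge and harvest.

**When would continued blocking make Ago2 dispensable?**

Both lines must stay comparably healthy, including after double infection, with similar intracellular Culex flavivirus loads. Otherwise, she should measure blocking in RNAi-competent cells and leave Ago2's role open.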